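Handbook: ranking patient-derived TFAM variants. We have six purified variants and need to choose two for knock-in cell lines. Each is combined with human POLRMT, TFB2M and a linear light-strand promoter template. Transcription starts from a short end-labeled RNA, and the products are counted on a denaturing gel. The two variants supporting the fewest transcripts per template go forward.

This promoter's transcript starts with three identical bases, so primer choice affects the yields you will rank.

1. Use the 5′-phosphorylated RNA trinucleotide matching +1 to +3. Although it is a homopolymer, it extends efficiently and specifically.
2. Avoid the dinucleotide, because it slips or forms a dead-end trimer.
3. Do not shift to +2 to +4. Ending on the different base looks like anchoring, but that trimer primes poorly, which could bury weak variants in background.
4. Confirm full-length run-off with wild-type TFAM before ranking, because adding one base does not prove productive priming.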